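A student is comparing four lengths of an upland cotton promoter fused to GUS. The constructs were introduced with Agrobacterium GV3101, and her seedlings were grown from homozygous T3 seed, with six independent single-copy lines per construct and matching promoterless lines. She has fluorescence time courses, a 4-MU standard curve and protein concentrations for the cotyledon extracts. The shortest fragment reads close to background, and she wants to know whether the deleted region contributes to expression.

Start with the source of the fluorescence. With excess substrate, 4-MU accumulates at a rate proportional to the amount of GUS. Dividing that rate by the protein assayed gives a specific activity, approximately A = B + kDP. Here B is background, k is a constant, D is the average number of expressible reporter copies per cell, and P is promoter strength.

In freshly inoculated cotyledons, D depends on bacterial delivery. GV3101 can make it so small that a working promoter disappears into B, which is the reason to prefer LBA4404 there. Infection can also alter P through wound signaling, making EHA105 with 0.01% Tween 20 the compromise for stress questions.

These seedlings, however, inherited their reporter. Every line is homozygous for one copy, so D is fixed, and the infection happened generations ago. The original strain drops out of the comparison.

The usual calculation therefore holds. Estimate B from the promoterless lines and compute P(short)/P(full) = [A(short) − B]/[A(full) − B]. Use independent lines as replicates, because insertion position affects expression. A consistent decrease means that the deleted region contributes to expression in cotyledons.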